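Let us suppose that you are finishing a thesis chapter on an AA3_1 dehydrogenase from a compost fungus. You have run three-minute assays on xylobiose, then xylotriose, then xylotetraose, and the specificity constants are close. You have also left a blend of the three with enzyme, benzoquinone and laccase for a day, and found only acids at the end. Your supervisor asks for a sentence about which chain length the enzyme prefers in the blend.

An enzymologist would spot that nobody looked at the blend while it was partly converted. Once everything is oxidized, the order is lost. Nor can your constants recover it, since brief assays on lone sugars can underestimate how strongly longer chains win when they compete. We don't know why, and the evidence is largely semi-quantitative and from a single enzyme, so you have to measure.

Set up triplicates of each sugar alone and of all three together, at 5 mM each, with 0.2 mM benzoquinone and a threefold excess of laccase activity. Give the blend three times as much of both enzymes, because it has three times the reducing ends.

Now for the part that matters most: catch it midway. Try 1, 3 and 7 hours as well as 24, and quantify all six compounds by chromatography. Confirm that sugar plus acid holds steady for each length, or a stray hydrolase could fool you.

With f as the fraction converted, selectivity is ln(1 − fA)/ln(1 − fB). Put that beside the ratio of your constants, with both uncertainties, and you have your sentence.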